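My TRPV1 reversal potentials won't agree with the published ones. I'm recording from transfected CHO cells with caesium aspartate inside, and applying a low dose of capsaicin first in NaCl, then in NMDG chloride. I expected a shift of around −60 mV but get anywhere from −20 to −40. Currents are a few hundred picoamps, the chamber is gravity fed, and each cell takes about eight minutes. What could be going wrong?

The likeliest culprit is leak or background current. In NMDG, the TRPV1 current near reversal is tiny, so even a 2 GΩ seal, passing 30 pA at −60 mV, drags the reversal towards zero. Record ramps just before capsaicin in each solution and take the reversal from the difference current. Desensitisation makes this worse because NMDG always comes second. Use calcium-free baths with 1 mM EGTA and alternate the order. Omit magnesium and potassium too, since they also permeate.

Next is incomplete exchange, as a few millimolar leftover sodium reduces the shift. Check with dye, and place the inlet close to the cell or wash with ten chamber volumes.

Third, prolonged activation can change intracellular ion concentrations and make NMDG seem more permeant. Keep applications to 10 to 20 seconds and hold near reversal between ramps.

Also use a 3 M KCl agar bridge and correct for junction potentials. The roughly 15 mV pipette offset affects absolute values but cancels in the shift, while the bath change contributes only a few millivolts.

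Your existing recordings may separate these. Smaller shifts in cells with smaller responses implicate leak, a reversal still moving negative suggests slow exchange, and one drifting positive suggests desensitisation or ion accumulation. If the difference currents are too small to read, use brief pulses of 1 µM capsaicin.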